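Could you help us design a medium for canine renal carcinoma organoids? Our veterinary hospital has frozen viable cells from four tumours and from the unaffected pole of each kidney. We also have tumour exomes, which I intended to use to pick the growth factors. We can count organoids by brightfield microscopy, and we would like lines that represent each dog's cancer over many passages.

Let growth decide, because mutations can mispredict requirements and leave you feeding contaminating normal epithelium. Adult human renal carcinomas generally need EGF despite VHL loss, while R-spondin1 and A83-01 are omitted because they favour normal kidney. Dogs may differ.

Thaw both tissues from every dog. Plate equal numbers in rich medium and in a series lacking each factor in turn. On day fourteen, divide every count by its own rich-medium control. Keep what tumours require, and remove factors whose absence hurts only normal cultures. Then confirm that tumours tolerate those omissions together through several passages.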